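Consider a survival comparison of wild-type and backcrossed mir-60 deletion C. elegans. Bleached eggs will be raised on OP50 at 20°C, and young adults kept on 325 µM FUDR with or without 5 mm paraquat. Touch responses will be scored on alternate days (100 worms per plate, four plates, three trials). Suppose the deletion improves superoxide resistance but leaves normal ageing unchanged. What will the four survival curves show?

The obvious expectation is that the two untreated curves will overlap, while paraquat shifts both strains towards earlier death and shifts the mutant less. Untreated worms at 20°C should have a median lifespan of roughly two and a half to three weeks. Chronic paraquat, taking the dose as 5 mM, should shorten that substantially, with deaths still spread over many days.

The feature that might undo this is FUDR. It prevents progeny from overrunning the plates, but it can also alter stress resistance and extends lifespan in some mutant backgrounds. All four groups receive the same dose from young adulthood, however, so any general effect is shared. To change the pattern, FUDR would have to act differently on the deletion strain, or protect both strains so completely that paraquat no longer shortened life. Nothing given suggests the first, and the second is unlikely under continuous exposure at this dose. FUDR also prevents internal hatching, which would otherwise cause deaths unrelated to superoxide resistance.

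Scoring on alternate days is frequent enough for curves that fall over a week or more, and about 1,200 worms per condition across three trials should resolve a consistent difference of a couple of days.

The straightforward reading therefore holds. The untreated wild-type and mutant curves will run together and last longest, the wild type on paraquat will fall first, and the mutant on paraquat will lie between them.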